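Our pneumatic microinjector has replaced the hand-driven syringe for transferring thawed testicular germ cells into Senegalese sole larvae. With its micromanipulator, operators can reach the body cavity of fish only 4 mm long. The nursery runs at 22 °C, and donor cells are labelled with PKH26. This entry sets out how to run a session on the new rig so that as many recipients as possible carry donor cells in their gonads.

1. Book the rig for about day 10 after hatching, when metamorphosis begins. Stage matters most here: expect incorporation in roughly a quarter of these larvae, and less than half that rate in 4 mm fish. Finer needle control does not make a younger host more receptive.
2. Inspect larvae daily beforehand, because batches develop at different speeds. Take those near 5.2 mm with an eye just starting to migrate. Leave settled fish, in which incorporation is poor again.
3. Calibrate the pulse to about 13 nL with a ground needle of 40–60 µm opening. Repeat for each needle, since delivery depends on the bore.
4. Anaesthetise larvae for one minute in 75 mg/L MS-222 in seawater to keep them still, then inject intraperitoneally.
5. Rear replicate batches at about 20 °C beside uninjected siblings, which reveal background deaths and autofluorescence.
6. After three weeks, divide larvae with labelled cells in the gonadal region by larvae examined. Log this against stage, because the best day is only approximately known.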